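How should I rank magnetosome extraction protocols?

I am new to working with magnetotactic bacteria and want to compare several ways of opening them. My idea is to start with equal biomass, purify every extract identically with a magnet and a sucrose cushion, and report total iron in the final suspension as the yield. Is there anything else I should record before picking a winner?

Ranking by iron alone could award first place to the protocol that opens the fewest cells. Magnetite may account for only 25–45% of cellular iron. Broken cells shed the remainder during washing, whereas intact ones keep everything and can accompany your product through repeated magnetic washes and 60% sucrose.

The essential extra record is therefore a cell count before and after every disruption, using a permeant DNA stain with microscopy or flow cytometry. Call the fraction remaining u. The fractional overestimate of free magnetosome iron is k × u / [f × (1 − u)], where f is the magnetite share and k is how well cells are recovered relative to free magnetosomes. Unless you have measured them, use f = 0.25–0.45 and k = 0–1.

At k = 1, expect roughly 25–45% too much at 90% lysis, but only 2–4% at 99%. Do not declare a winner on a difference within the plausible bias.

Direct evidence for these figures is thin, so look for whole cells across many low-magnification electron microscopy fields. Once lysis is nearly complete and the product is cell-free, iron is a reasonable yardstick.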